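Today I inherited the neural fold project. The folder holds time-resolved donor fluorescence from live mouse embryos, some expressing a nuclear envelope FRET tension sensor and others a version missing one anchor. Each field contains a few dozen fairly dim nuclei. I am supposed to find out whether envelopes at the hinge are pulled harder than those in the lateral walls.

A construct missing an anchor usually has a shorter lifetime than its sensor, but mouse envelope sensors can reverse that order. The evidence is slim, so I need to compare our means before assuming any zero. I also need matching localisation, a control that stays level from hinge to wall, and a donor-only reference that reads longest. Inhibiting Rho-kinase should lower the sensor's lifetime.

I'll estimate the fast decay from entire fields and fix it in the nuclear fits, reporting only the slow component, since averaging would include probable autofluorescence. Then I'll compare the sensor between sites within each embryo.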